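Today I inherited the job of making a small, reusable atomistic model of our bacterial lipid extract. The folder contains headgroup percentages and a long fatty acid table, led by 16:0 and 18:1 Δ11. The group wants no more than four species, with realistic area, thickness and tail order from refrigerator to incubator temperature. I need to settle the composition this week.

The natural first move is to keep the most abundant lipids. But that can oversupply saturated tails and strip out the variety that keeps a cold bilayer fluid. I will instead preserve the whole table's saturated fraction alongside the headgroups, even if one species gets no saturated tail. I will also trade native Δ11 for 18:1 Δ9, since a more central kink frustrates packing. Labs disagree on how well this works, so I must compare area, thickness and order with the complete mixture across temperatures, watching for curvature at the cold end.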